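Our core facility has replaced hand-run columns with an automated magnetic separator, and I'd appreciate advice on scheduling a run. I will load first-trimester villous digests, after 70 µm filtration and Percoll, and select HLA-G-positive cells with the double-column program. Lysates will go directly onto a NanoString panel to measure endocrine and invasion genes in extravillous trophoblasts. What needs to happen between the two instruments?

Your panel counts will sum RNA from everything the magnet retains. That can include syncytiotrophoblast fragments, which break off during digestion, pass filtration and Percoll, and label weakly for HLA-G. Both columns may capture them, raising your endocrine readings.

Schedule microscope time between separation and lysis. Use a nuclear stain on an aliquot to distinguish bulky multinucleated fragments from the smaller mononucleated trophoblasts, then hand-pick the small cells for the panel. Carryover on your separator is uncertain, so record the fragment count for each run and confirm that the picked cells are clean.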